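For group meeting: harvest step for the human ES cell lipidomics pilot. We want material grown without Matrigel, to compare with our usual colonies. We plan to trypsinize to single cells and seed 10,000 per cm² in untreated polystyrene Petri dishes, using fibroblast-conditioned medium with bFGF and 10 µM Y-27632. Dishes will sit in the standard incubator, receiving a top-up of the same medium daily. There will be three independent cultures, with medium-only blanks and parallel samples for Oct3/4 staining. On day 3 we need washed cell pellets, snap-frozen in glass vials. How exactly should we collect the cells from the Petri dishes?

Where will the cells be on day 3? The usual answer is floating in aggregates, since the plastic is untreated and there is no Matrigel. I would then collect the medium and spin it. But does this recipe really keep them in suspension?

Untreated polystyrene still adsorbs protein. Fibroblast-conditioned medium carries secreted matrix proteins, including fibronectin, and you add more each day. Y-27632 keeps single cells alive and favors attachment and spreading. The low seeding density and still dishes give cells time to meet the floor before they meet each other. So I think a large share may attach, quite possibly most of the living cells.

Would the controls reveal that? Not reliably. Medium blanks report background lipids, and Oct3/4 staining describes only the cells you recover. Pipetting off the medium could yield a small pellet rich in dead cells while the healthy culture goes in the bin.

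Are other risks larger? Differentiation is covered by the staining. Medium lipids are handled by washing and the blanks. Neither changes how I would collect.

I would plan for an adherent harvest, with one check first. Swirl each dish under phase contrast and see what stays put. Move the medium to a separate tube, and keep any floating aggregates as their own fraction. Put the dish on ice and rinse gently twice with cold PBS. Lift the attached cells into cold PBS with a cell scraper, and confirm that the floor is clear. Spin at about 300 g for five minutes at 4 °C. Resuspend in cold 150 mM ammonium acetate, take an aliquot for normalization, and pellet in the glass vial. Remove the liquid and snap-freeze. Scrape the blank dishes and your usual colonies the same way.

If the cells do turn out to float, wash and freeze that fraction instead.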